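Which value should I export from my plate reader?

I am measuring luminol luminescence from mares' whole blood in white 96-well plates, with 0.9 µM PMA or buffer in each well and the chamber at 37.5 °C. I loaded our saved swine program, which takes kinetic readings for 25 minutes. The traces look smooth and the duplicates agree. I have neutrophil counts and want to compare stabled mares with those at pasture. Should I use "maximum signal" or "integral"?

Either export would probably give you too low a value and might rank the mares wrongly. Look at when each maximum occurs. If it is in the last cycle or two, the software is simply reporting where the program ended.

Swine blood peaks about 10–15 minutes after stimulation. At your dose and temperature, horse whole blood needs more like 50–60, and using wells instead of tubes gives you no reason to expect a swine time course. An early trace cannot tell you whether a dim well is weak or just late, so you will need fresh blood.

Edit the program to run for no less than 90 minutes at 5-minute intervals, guard against evaporation, and start within 30 minutes of bleeding. Try a handful of mares and prolong the run unless every stimulated trace clearly bends downward. The 50–60 figure is only a thinly supported starting estimate, so verify it on your reader.

Then export all time points, divide by each mare's neutrophil count, and compare groups using a mixed model with a random intercept for mare and autoregressive errors. Maximum and integral make useful secondary summaries, though they say much the same thing.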